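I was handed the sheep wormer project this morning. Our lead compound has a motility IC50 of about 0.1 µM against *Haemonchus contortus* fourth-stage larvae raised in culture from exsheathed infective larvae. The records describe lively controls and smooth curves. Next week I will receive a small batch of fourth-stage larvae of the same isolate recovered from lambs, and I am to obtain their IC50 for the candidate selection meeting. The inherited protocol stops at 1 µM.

The only potency figure I have comes from worms that reached this stage in a dish, and next week's will have developed in a host. In heartworm, that difference can raise the moxidectin IC50 a hundredfold or more. The cultured larvae there keep wriggling but are stunted and probably frail, so our lively controls do not reassure me. With a similar shift, my IC50 would be 10 µM or higher, and I would use up the batch below the curve.

That evidence is slender and concerns another species and drug. I cannot borrow its multiplier, but I can make the range wide enough to measure ours.

1. Above all, I will extend the series to 1,000 times the cultured IC50 if the compound allows it. I will use vehicle and 0.1, 1, 3, 10, 30 and 100 µM. That keeps one dose at the old value and puts most of the worms well above it.
2. This week I will incubate the upper concentrations in complete medium and drop any that precipitate. The control will get the highest solvent percentage, and I will list concentrations as nominal.
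3. I will run cultured larvae at the same time, matched for age, medium and exposure, with extra doses of 0.01 and 0.03 µM to bracket their curve. I will record length and moulting in both groups to see whether development differs.
4. At our usual endpoint, I will fit percentage immotile against concentration C using bottom + (top − bottom) × C/(IC50 + C).
5. I will check that the observations straddle 50%. If they never get there, I will write "above the highest usable concentration". If the curve has not levelled off, I will write "approximate".

At the meeting I will show both values and explain that weak paralysis in a well does not by itself predict failure in sheep.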